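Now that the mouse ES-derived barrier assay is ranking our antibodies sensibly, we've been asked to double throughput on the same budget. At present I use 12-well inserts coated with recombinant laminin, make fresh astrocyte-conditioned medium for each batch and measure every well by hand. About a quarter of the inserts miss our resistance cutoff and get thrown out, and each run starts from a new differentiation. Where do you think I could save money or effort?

Your biggest saving is probably moving to 24-well inserts. At 0.33 rather than 1.12 cm², twice as many need only about 60% of the cells and coating, although the inserts themselves cost nearly as much each. I'd make changes in this order:

1. Bank cells from one large differentiation. Freeze single-run vials at the progenitor or endothelial stage, checking which recovers better, and qualify each bank once. This should save the most labour and reduce variation between runs.

2. Scale down, keeping the membrane, pore size and cells per cm² the same. Typical volumes are 100 to 200 µL above and 600 to 800 µL below. Recheck your resistance cutoff and antibody detection limit in the new format.

3. Try replacing the laminin with 80 µg/mL collagen IV plus 20 µg/mL fibronectin. It's usually cheaper and can give these cells a tighter barrier, especially if you now use laminin-511, so it may cut rejects too. If your line does better on laminin, titrate that to half and a quarter of your current concentration.

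4. Look at where and when the rejects occur. These cells take about a week on inserts to tighten, so don't discard any for low readings on days 2 to 3. Failures clustered by run suggest the differentiation, those at plate edges suggest evaporation, and scattered ones suggest uneven seeding, dried coating or tip damage. Cutting losses from 25% to 10% gives you 20% more usable inserts.

5. Make conditioned medium in bulk. Pool, filter and freeze single-use aliquots at −80 °C, adding labile supplements after thawing. Test a few inserts without it too, in case you can drop it.

6. Measure resistance only on a few sentinel inserts until they plateau, then on every insert before dosing. A labelled dextran in each well will catch leaks during the assay, provided it doesn't interfere with antibody detection.

Try frozen medium and the coating changes as separate arms of the first small-format run. Then compare the combined protocol with your current one over two or three runs, using high, middle and low ranking antibodies plus a nonbinding control, since resistance alone won't show that receptor-mediated transport is preserved.

If the cells freeze badly, keep differentiating fresh and seed more inserts per batch. I'd only consider 96-well plates and automated readings if handling remains the bottleneck.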